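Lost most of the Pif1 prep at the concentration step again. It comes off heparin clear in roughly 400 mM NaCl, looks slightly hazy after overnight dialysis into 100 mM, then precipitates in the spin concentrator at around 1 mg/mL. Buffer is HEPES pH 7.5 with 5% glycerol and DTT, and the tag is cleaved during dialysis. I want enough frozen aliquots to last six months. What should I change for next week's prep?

Keep the salt up. The haze shows that Pif1 is already aggregating during dialysis into 100 mM NaCl, and the concentrator finishes the job. For next week I'd do the following:

1. Cleave and dialyse at 4 °C in HEPES pH 7.5 with 300 to 400 mM NaCl, 10% glycerol and 1 mM fresh DTT. TEV and 3C proteases both tolerate this. If a later column needs low salt, dilute only as far as necessary, just before loading.
2. Elute the heparin column with a salt step to about 500 mM and collect small fractions, so that the peak is already concentrated.
3. Spin at about 20,000 g for 10 minutes after cleavage to remove aggregates, then measure the supernatant's concentration.
4. Skip the concentrator if this is for unwinding assays. Even 0.3 mg/mL is several micromolar, and a hundredfold dilution brings in only 3 to 4 mM NaCl. If you must concentrate, use 5 minute spins, mix between them, and stop around 0.5 mg/mL until a small trial shows you can go higher.
5. Bring the glycerol to 20%, flash-freeze 5 to 10 µL single-use aliquots, and store at −80 °C. One millilitre gives 100 to 200 aliquots, which should cover six months. Compare a thawed one with unfrozen protein to check activity.

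The other suspect is tag removal, particularly if it's a solubility tag such as MBP or SUMO. Before committing the whole pool, hold small samples overnight at 100 and 400 mM NaCl, each with and without protease and at matched protein concentration. Spin them and compare supernatant and pellet by SDS-PAGE. If precipitation follows cleavage even in high salt, leave the tag on, provided the fusion is active.

If you need a stronger stock and the concentrator still causes losses, dialyse into the high-salt buffer with 50% glycerol. That typically concentrates the protein two- to threefold and leaves it ready for storage.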